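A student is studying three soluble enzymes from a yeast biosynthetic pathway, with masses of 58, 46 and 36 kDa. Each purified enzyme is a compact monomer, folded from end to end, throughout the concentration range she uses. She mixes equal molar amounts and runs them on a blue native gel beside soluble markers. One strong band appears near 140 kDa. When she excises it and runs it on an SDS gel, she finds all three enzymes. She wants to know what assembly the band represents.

The way to read a band follows from how it forms. In a blue native gel, bound dye gives proteins a negative charge, and they move until the narrowing pores slow them. Position therefore reflects the size of the whole particle. Compact proteins have similar densities, so their size tracks their mass, and apparent mass ≈ the sum of each subunit's mass times its copy number.

Naming a complex from that sum requires two assumptions. The first is that the particle is about as compact as the markers. A disordered subunit can make a complex run far above its mass, as can detergent and lipid around a membrane protein. The second is that no component reaches the band independently, as a small disordered protein can by forming self-oligomers. When either assumption is doubtful, the band must be assigned from the measured migration of purified complexes and of each component alone.

Here, every enzyme is known to be a fully folded, soluble monomer at the working concentrations. There is no disordered chain, self-oligomer or detergent shell to account for, so she can simply add the masses.

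1. She plots the logarithm of marker mass against migration distance and reads off the band, which is near 140 kDa.
2. She lists the smaller candidates. The free enzymes are at most 58 kDa, and the pairs total 82, 94 and 104 kDa, all well short.
3. She adds one copy of each, giving 58 + 46 + 36 = 140 kDa.
4. She considers extra copies. Even a second copy of the smallest enzyme gives 176 kDa, a poorer fit.

She should report a probable 1:1:1 complex, and she has no need to build a panel of reconstituted standards. Agreement between mass and migration varies among labs and gel systems, so she should check that her own markers bracket the band and give a smooth calibration.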